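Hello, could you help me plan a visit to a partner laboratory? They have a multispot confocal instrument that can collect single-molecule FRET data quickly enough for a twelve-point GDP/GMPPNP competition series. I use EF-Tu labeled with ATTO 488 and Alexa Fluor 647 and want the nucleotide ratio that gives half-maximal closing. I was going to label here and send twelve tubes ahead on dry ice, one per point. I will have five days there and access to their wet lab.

Use their wet lab to label recently purified protein when you arrive. Keep it dark on ice, measure promptly, and treat any dry-ice tubes as backups.

Thawed EF-Tu with your dyes can contain a spurious population at E = 0.9–1, even after flash-freezing in 25% glycerol. It blends into the compact peak and appears unpredictably, so using a different tube for each point could distort your curve and shift its midpoint.

1. Record replicate never-frozen references with GDP alone and GMPPNP alone, confirming the shift toward compact.
2. For each point, incubate 0.5–1 µM protein with 10 mM total nucleotide for two hours at 37 °C. Dilute to 50–100 pM in 1 mM of the same mixture with 0.1 mg/mL BSA.
3. Test with GDP every morning and for each thawed tube. Relabel if the doubly labeled fraction above 0.9 increases beyond fresh replicate variation. Filtering it out would remove real compact molecules.
4. Obtain three measurements across two purifications.

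How often thawing causes trouble, and how long unfrozen protein lasts, are both unknown, so rely on those checks.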